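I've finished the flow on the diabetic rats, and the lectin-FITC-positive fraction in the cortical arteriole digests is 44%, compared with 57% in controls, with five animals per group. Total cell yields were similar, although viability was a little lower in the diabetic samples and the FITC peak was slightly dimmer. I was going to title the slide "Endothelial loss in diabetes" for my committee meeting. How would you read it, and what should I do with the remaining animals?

I'd change the title, because your lectin-positive cells are probably smooth muscle. Assuming this is Griffonia lectin, it can label smooth muscle and miss endothelium in rat brain arterioles digested with Liberase and trypsin, and 57% in controls fits that. This varies between labs, so check your own prep as below. For now, title the slide "Reduced lectin-positive fraction (presumptive smooth muscle) in diabetic arteriole digests" and show each animal's value alongside viability and representative histograms.

As for the drop, the dimmer peak makes staining my first suspect. Diabetes can alter surface glycans, so cells may bind less lectin and slip below your gate. Next is selective death during digestion, which fits the lower viability if diabetic cells are more fragile. The mixture could also have changed, since Griffonia lectin can label rat microglia and macrophages too, and a percentage falls whenever other populations grow. Similar total yields argue somewhat against dilution, but digest counts are too variable to settle it. Real loss remains possible alongside any of these.

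Start with the files you have. Overlay the live singlet histograms and see whether the positive peak is cleanly separated or spills across the gate. If it is well separated, slight dimming won't explain 13 percentage points. Then check whether the lectin-positive fraction tracks viability within each group, and whether positive events are overrepresented among dead cells, bearing in mind that those stain nonspecifically. Compare groups with Welch's t-test and give the confidence interval.

With the remaining animals, if one hemisphere gives enough cells, run flow with CD31, CD45, lectin, a viability dye and counting beads, processing diabetic and control animals together. Count endothelium by CD31. In both groups, check that lectin and CD31 mark separate populations and that sorted lectin-positive cells are enriched for Acta2 and Myh11. Substantial double staining means lectin alone cannot identify smooth muscle.

Immersion-fix the other hemisphere for histology, which avoids digestion altogether. Stain cortex for ERG to mark endothelial nuclei, with RECA-1 and alpha-smooth muscle actin, and count endothelial and smooth muscle nuclei per length of arteriole, blinded and in vessels of similar diameter. Collagen IV will reveal empty sleeves where vessels have regressed. Preserved counts with weaker lectin staining by flow would point to altered surface glycans, whereas fewer nuclei in intact vessels would show which cell type is really lost.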